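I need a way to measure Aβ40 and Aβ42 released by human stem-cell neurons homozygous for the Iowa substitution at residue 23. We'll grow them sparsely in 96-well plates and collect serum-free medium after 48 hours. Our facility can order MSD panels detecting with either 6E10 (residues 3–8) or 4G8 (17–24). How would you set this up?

People usually worry first about Aβ carried in with serum, but your medium has none.

The harder matter is a variant residue inside an antibody's footprint. Binding may weaken greatly or hardly at all, and an assay with weaker binding can still win through lower background or by seeing more forms of its target. Iowa falls under 4G8, so that kit might read low, yet dismissing it might lose you the better assay for dilute medium.

The neighbouring Arctic mutation also lies in that epitope, and 4G8 is nevertheless said to be more sensitive than 6E10 in young homozygous knock-in mouse brain. The evidence is thin and the cause unknown, so it only justifies a test in your cells.

Pool spare medium and run twofold dilutions on both kits, starting neat, with standards in matching fresh medium. Judging Aβ40 and Aβ42 separately, take the kit that quantifies the most dilute sample while passing linearity and spike recovery. For absolute values, calibrate with synthetic Iowa peptides.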